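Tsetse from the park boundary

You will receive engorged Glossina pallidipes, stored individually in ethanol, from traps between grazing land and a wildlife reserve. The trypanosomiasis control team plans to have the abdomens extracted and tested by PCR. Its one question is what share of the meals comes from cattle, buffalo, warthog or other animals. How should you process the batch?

Most people would start by extracting the abdomen, and here that is correct. Abdomens can inflate estimates of trypanosome infection, since PCR also counts parasites that came in with a meal, and heads are preferred for those surveys. This team is asking about the meal itself.

1. Log each fly's trap and date, so that hosts can be related to location.
2. Cut off the abdomen with an unused blade on a clean dish, to avoid transferring blood between samples. Wear gloves, because vertebrate primers can amplify your DNA.
3. Leave forceps in 10% bleach for longer than three minutes between flies to destroy carried-over DNA, then rinse.
4. Crush the abdomen, which holds the blood, purify on a column and elute in 100 µL.
5. Amplify vertebrate cytochrome b with routine controls, as this gene distinguishes the likely hosts.
6. Sequence the products and match them to reference sequences to name each host.

Send the team each host's share of the identified meals.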